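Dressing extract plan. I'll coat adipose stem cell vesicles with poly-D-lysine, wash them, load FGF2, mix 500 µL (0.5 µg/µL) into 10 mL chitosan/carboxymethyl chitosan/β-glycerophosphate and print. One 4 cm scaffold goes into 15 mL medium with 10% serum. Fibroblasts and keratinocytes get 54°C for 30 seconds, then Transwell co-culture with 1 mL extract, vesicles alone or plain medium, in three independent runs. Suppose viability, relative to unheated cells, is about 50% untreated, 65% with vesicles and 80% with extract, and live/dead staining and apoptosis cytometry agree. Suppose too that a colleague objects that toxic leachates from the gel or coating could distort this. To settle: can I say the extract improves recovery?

Think of what a cell goes through. Thirty seconds at 54°C unfolds proteins and damages membranes. Some cells die quickly, while others spend hours repairing themselves or committing to apoptosis. Your extract reaches them during that window, along with any leached β-glycerophosphate, soluble chitosan or poly-D-lysine.

Free polycations can damage membranes, so your colleague's mechanism is reasonable. But the coating is washed and then heavily diluted, and toxicity would push viability down. It could hide some benefit, but would not explain a rise from 50% to 80%. To create that gap artificially, leachates would have to inflate the viability signal and also mislead both staining and cytometry, which is unlikely.

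A surviving cell might instead respond to FGF2 by dividing, raising the signal without any rescue. That may contribute, but fewer dead and apoptotic cells support real protection, provided you collect the floating cells too.

So yes, with the same 10% serum and handling in every arm, you can say the extract improves recovery of these heat-injured cultures, by about 30 percentage points over plain medium and 15 over vesicles alone. That claim belongs to the whole extract. Crediting FGF2 or the vesicles specifically would need extracts from scaffolds lacking them.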